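# Keep activated LuxR out of your reference strain

In E. coli, LuxR plus its inducer, 3-oxohexanoyl-homoserine lactone (AHL), represses the standard "constitutive" reference promoter for Relative Promoter Units (RPU). Expect to lose about three quarters of its output at a very high dose of 20 μM, and less at ordinary doses of 10 nM to 1 μM. Treating the reference exactly like the induced sample therefore inflates RPU, four- to fivefold at the high dose, and distorts dose-response curves. Use a reference that never has both LuxR and AHL. This precaution needs no preliminary test.

The repression requires both components and affects only certain promoters, so it does not cancel in a ratio. Its molecular mechanism is unknown.

1. Match the reference to the test construct in backbone, reporter, ribosome binding site and promoter-reporter junction.
2. If your reporter plasmid carries the LuxR cassette, compare uninduced test and reference output with and without it. Placed upstream or downstream, it can halve a LuxR-repressible promoter's output from a medium-copy plasmid, possibly through resource competition or reduced plasmid levels, but matters little on a low-copy one. This is not a like-for-like comparison of copy number, since backbone and antibiotic marker also differ. Try matching the cassette in the reference first, which cancels the effect if both outputs fall proportionally.
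3. Give the reference solvent without AHL. If AHL is unavoidable, omit LuxR from the reference and measure the cassette's effect separately.
4. From background-subtracted fluorescence F and optical density OD, calculate S = (dF/dt)/OD, averaged over exponential growth.
5. Calculate RPU = S(test at each dose)/S(reference).

If you need an AHL-treated reference containing LuxR, or have already used one, compare its output with solvent and with your highest dose, beside an unaffected promoter treated identically. A drop in the reference alone means specific repression, a drop in both suggests a global effect that a fixed denominator will not correct, and no drop means matching is fine at that dose.

The repression holds for the standard reference, J23101, and more weakly for J23102 and J23104, in TOP10 cells in supplemented M9 with a low-copy red fluorescent reporter and strongly expressed LuxR. PlacIQ, PLlacO1, lambda PR and many other Anderson promoters are unaffected under these conditions, and matching AHL treatment remains fine when the reference lacks LuxR. Check before trusting a fully matched reference with other strains, copy numbers, LuxR levels or quorum-sensing regulators.

By default, normalize every dose to one solvent-only reference, and report its LuxR and AHL status.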